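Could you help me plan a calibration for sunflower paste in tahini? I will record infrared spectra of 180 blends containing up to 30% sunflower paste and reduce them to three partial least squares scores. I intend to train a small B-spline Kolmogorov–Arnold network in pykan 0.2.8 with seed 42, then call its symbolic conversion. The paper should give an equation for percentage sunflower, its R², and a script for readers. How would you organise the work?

Plan on many conversions, because seed 42 does not guarantee your equation. With these spectra and this version, the network's R² reproduces to six decimals, yet identical reruns can give nearly equal equation scores at one seed and anything from excellent to useless at another. One run could leave you publishing a poor formula or overwriting a good one.

Start by dividing the blends into calibration, validation and test sets. Fit the latent scores on the calibration blends, and lock the test set away.

Run the full pipeline at ten seeds. At three of them, including whichever you will publish, run it about six times. Write every equation to its own file the moment it appears, along with its network's predictions. These repeats and files are your main protection.

In each run, pass all the calibration blends through the network before converting, and afterwards refit the constants for 200 steps with the sparsity penalty off. Do both, since the pass alone does not help on tahini. Expect a typical gain of a few hundredths in R², with occasional failures still occurring.

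Next, score every equation on the validation blends. Compute R² against the known sunflower content, and compute fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², with e the equation's predictions and n the network's. Treating fidelity below 0.5 as failure screens out the disasters. You still need accuracy, because even a faithful equation can give up about 0.1 in R².

Report the spread within seeds apart from the spread between them, with failure counts for each. Where repeats disagree, a first thing to try, though it may not cure the problem, is converting from one checkpoint with every random generator reset.

Finally, choose by validation accuracy and fidelity, evaluate that equation once on the test blends, and publish it in full with a script that loads the saved copy.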